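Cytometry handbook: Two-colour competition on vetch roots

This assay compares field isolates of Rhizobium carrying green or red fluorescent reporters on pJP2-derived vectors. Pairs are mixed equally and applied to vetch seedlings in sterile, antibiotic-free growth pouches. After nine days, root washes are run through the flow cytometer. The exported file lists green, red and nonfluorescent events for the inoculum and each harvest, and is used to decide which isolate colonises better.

Coloured events come from cells that contain reporter protein, so lineages that shed the plasmid fade into the dark gate. RK2 par genes do not prevent this in every wild isolate. Against a stable, equally fit rival, half retention produces a false twofold disadvantage.

1. Culture each isolate alone for about 20 unselected generations. Plate nonselectively and patch at least 100 colonies onto the vector's antibiotic, because stability depends on the host.
2. Repeat the patching from singly inoculated roots on day nine to obtain the retained fraction, r. Culture values may not hold on plants. If both isolates are near 100%, use the counts unchanged.
3. Otherwise, plate the mixture nonselectively and assign colonies by colour, using strain-specific PCR for sensitive ones. Dark events could be either isolate or debris.
4. If typing is unavailable, divide each colour's count by its own r to approximate the full population.
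5. Calculate [p/(1−p)]/[p₀/(1−p₀)] from corrected final and initial shares, p and p₀, to allow for uneven mixing.
6. Retest badly affected isolates with chromosomal reporters validated against their parents, since large corrections are uncertain.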